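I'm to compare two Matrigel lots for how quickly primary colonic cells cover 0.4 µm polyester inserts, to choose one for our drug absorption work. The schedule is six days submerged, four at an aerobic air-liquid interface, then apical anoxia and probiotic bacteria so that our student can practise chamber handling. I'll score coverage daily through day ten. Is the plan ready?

These cultures move from comfortable conditions into demanding ones, which is where an unnoticed weakness tends to surface. On this membrane, an apparently sound sheet can fall apart once it is anaerobic and colonised. If I were scoring afterwards, I might blame a Matrigel lot for the support's failure.

But my last image comes before the oxygen is removed. The sheets may well disintegrate during the practice session, and that cannot alter coverage already recorded. My measurements all fall within submerged and aerobic culture, which this membrane suits.

I'll run it as written on the standard inserts, seed both lots from one suspension, and compare days to confluence.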